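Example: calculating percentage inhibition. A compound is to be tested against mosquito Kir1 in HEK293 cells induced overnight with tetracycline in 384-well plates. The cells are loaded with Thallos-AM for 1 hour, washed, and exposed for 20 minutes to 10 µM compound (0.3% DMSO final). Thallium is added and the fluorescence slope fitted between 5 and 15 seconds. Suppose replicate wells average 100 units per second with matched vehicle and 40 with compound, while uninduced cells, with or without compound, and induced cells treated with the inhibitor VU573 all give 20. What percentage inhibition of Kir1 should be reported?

Report 75% inhibition at 10 µM.

Thallium also enters HEK293 cells through endogenous pathways, so this background must be subtracted. Uninduced cells and VU573-treated induced cells agree on a background of 20 units per second. The Kir1-dependent slope is therefore 100 − 20 = 80 with vehicle and 40 − 20 = 20 with compound, giving:

Inhibition = 100 × (1 − 20/80) = 75%.

If the compound were quenching the dye or blocking endogenous uptake, it would also lower the slope in uninduced cells. That slope stays at 20, so the reduction can be assigned to Kir1, with one quarter of its activity remaining.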